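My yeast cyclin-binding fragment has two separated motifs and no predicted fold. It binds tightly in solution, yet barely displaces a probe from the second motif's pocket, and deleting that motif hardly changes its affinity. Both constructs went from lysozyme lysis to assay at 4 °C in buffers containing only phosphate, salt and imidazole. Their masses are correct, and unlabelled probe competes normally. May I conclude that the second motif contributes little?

Yes, you may. This pattern would be suspect after urea, guanidine or heating, which can erase local structure needed for two motifs to engage together while sparing the anchor's grip. Your proteins stayed cold in mild buffer, so that explanation does not apply, and the masses exclude a clipped motif. There is no reason to remake them.

Fit and report the overall dissociation constant, the deletion's affinity, and the competition constant or its lower bound. State that, for this fragment under your conditions, the anchor supplies most of the binding.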